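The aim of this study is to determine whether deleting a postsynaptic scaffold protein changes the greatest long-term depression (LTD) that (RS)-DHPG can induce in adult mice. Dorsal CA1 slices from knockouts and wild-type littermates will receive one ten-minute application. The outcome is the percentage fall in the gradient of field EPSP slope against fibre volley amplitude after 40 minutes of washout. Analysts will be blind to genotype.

Genotypes are usually compared at 100 µM, but that gives only about half-maximal LTD in adult rats, confounding sensitivity with capacity. Rat dorsal slices need about 1 mM, and the mouse plateau must be established directly.

We will therefore test vehicle, 10, 30, 100, 300, 1,000 and 3,000 µM in separate slices. We will fit free-slope Hill curves and compare maxima and EC50 values separately by extra sum-of-squares F tests. Reporting a maximum will require a well-constrained plateau, agreement between 1 and 3 mM, stable volleys and blockade by combined mGlu1 and mGlu5 antagonists.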